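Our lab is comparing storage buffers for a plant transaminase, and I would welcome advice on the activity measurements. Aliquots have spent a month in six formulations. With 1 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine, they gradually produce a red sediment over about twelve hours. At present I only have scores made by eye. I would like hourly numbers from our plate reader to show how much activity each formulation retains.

Most people would pull off the seal each hour, resuspend the sediment, read and reseal. However, the suspension is opaque and only semi-quantitative, so it may not separate similar formulations. Let the seal collect the pigment instead, as it makes a see-through colored layer on adhesive.

Give each formulation four 200 µL wells with equal enzyme loading and matching blanks. Cover them firmly with optically clear adhesive PCR film and take a zero-time reading. Turn the plate over so that the liquid meets the glue, and shake at 600 rpm and 37 °C. Every hour, set it upright, still sealed, and average nine 440 nm readings across each well before turning it over again. One film must last the whole experiment, because removing it removes the pigment already formed.

Alongside, take 0.1–1.0 mM pyruvate to completion with active enzyme, allowing about a day. Use that standard line to convert blank-corrected absorbances to concentrations, and check that your film gives a linear response without leaking. Compare both early slopes and final levels, as a fast sample may also stop sooner.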